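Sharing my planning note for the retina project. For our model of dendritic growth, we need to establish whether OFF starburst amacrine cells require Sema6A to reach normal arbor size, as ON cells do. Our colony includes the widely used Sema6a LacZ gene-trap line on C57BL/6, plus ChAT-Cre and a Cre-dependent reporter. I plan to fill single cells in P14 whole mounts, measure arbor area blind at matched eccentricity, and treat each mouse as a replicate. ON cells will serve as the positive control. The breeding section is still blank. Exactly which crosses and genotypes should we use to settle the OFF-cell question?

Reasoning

The obvious cross is between gene-trap heterozygotes, so I first want to know whether either outcome would be interpretable. Smaller OFF arbors could reflect retinal position or mistaken cell identity. Your eccentricity matching handles the first, and soma position in the inner nuclear layer handles the second, even if the ON and OFF plexuses fail to separate.

Normal OFF arbors would be harder to read. A gene trap diverts splicing while leaving the coding exons in place, so some intact transcript can survive, and this kind of trap also makes a fusion retaining part of the protein. I don't know that your line retains activity in retina, but its wide use doesn't exclude that. Would shrunken ON arbors reassure me? Only partly, because they would show that Sema6A had fallen below what ON cells need, while OFF cells might manage on the remainder. That possibility is enough for me to want a deletion allele.

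Could you simply delete a floxed allele with ChAT-Cre? That would spare Sema6A from other retinal neurons, which could act on OFF cells through PlexinA2, again hiding a real requirement. The deletion should therefore be global.

I would obtain a floxed Sema6a allele whose excision gives a null, recombine it with a germline Cre deleter, and breed the deleter out on C57BL/6. Then cross deletion heterozygotes homozygous for ChAT-Cre to deletion heterozygotes homozygous for the reporter. Every pup will carry one copy of each labeling allele, with a quarter expected to be null and a quarter wild type. Confirm loss of retinal protein with an antibody against the extracellular domain.

Compare those homozygous deletion mice with their wild-type littermates, keeping your measurements and ON control as planned. I would trust a negative OFF result from that cross considerably more than one from the gene trap.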